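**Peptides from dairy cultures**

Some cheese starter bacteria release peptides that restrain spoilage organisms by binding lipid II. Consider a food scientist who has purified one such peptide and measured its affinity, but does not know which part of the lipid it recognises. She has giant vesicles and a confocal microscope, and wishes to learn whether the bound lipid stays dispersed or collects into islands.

Most workers would first attach NBD to the stem lysine, where coupling is easy. If the peptide recognises the stem, however, that choice can prevent the very islands being sought, even when the side chain seems dispensable. Until membrane measurements rule out stem involvement, the better site is the remote end of the isoprenyl tail, reached by clicking NBD-alkyne onto omega-azido lipid II. Support for this rule is narrow, and tail labels may also interfere. The outcome is therefore confirmed by atomic force microscopy, comparing peptide-treated bilayers with and without native lipid II.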